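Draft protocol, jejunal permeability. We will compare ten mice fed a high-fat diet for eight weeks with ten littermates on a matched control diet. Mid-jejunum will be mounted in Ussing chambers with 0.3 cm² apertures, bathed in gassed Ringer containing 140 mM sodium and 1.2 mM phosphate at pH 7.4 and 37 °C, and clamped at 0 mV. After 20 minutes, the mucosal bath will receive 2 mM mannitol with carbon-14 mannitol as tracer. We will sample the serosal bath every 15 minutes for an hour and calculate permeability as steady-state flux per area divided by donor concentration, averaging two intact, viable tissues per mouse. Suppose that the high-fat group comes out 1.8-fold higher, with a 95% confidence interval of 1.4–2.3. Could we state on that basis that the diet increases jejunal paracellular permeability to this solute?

The claim requires that the extra label reaching the serosal bath reflects passive movement between cells. A diet-induced transporter would undermine that for a nutrient, but mannitol has no appreciable carrier-mediated uptake in jejunum, so the sodium and phosphate in the Ringer open no competing route. It is also uncharged, and both groups are clamped at 0 mV. Adding 2 mM to one side creates an osmotic difference of under 1% of typical Ringer osmolality, identical in both groups and too small to make solvent drag a credible explanation.

Tissue from fat-fed mice might differ in other ways. Greater fragility could create leaks on mounting, but the tissues are specified as intact and viable. An altered microbiota could convert mannitol into absorbable labeled products, but isolated mid-jejunum carries relatively few bacteria, exposure lasts only an hour, and the tissue itself metabolizes mannitol poorly. Different wall or mucus thickness could delay the appearance of tracer, but the calculation uses steady-state flux, and the epithelium is the main barrier to so poorly permeant a solute.

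Diet could also change villus dimensions, and hence the length of junction within each 0.3 cm² aperture. That would bear on a claim that individual tight junctions had become leakier. The proposed statement concerns the permeability of the jejunal wall, however, and more paracellular pathway per unit area would be a mechanism for that increase without making it false.

Finally, averaging the two tissues correctly makes the mouse the unit, littermates and a matched diet support attribution to the feeding, and an interval of 1.4 to 2.3 lies well clear of no effect.

The statement is therefore justified with high confidence. On that result, the high-fat diet increases mid-jejunal paracellular permeability to mannitol about 1.8-fold, measured ex vivo per unit area of mounted tissue.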